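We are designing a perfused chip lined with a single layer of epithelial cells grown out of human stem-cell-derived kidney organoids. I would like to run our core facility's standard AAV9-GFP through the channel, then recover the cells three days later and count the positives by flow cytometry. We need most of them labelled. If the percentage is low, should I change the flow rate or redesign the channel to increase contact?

A cell registers as positive only when vector reaches it, transduces it and produces enough GFP. A low percentage can come from failure at any of these steps, and channel design mainly addresses the first.

In monolayers grown out of human kidney organoids, AAV9 labels almost no cells after three days, even with the medium lying directly on them. At the same dose, AAV2 labels roughly one in ten and AAV6 nearly all. You could perfect the flow and still count very few positives.

Start with AAV6. Since your differentiation protocol and chip conditions might alter the ranking, run a few channels alongside AAV9 with the same GFP cassette, plus untransduced channels for setting the gate. Add 100,000 vector genomes per cell to the medium as a workable starting dose, keeping exposure identical. Measure the GFP-positive fraction and viability at 72 hours, and in parallel channels at about a week. Keep the present chip design, and order the large batch as AAV6 once it clearly labels more cells without harming them.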